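AG129 mice lack interferon receptors, which makes them useful for studying dengue. An antiviral that acts on host cells can fail in these animals yet work in normal mouse cells, possibly because it needs interferon signalling. The drug then looks weaker than it is.

Hamster cells serve as negative controls for particles aimed at the human receptor EGFR. They can still admit a few, probably because the targeting antibody recognises the hamster's own receptor, and the particles then look less selective than they are. In both cases, a stock chosen for one absence has other properties that get charged to the thing being tested.

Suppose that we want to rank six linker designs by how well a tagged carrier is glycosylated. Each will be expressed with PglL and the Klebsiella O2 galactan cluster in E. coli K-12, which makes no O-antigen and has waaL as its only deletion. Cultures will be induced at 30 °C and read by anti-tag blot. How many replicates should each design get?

Every replicate would share a host assumed to be neutral because one product is missing. Such a stock can impose its own limit on all samples, and repetition cannot average that away. Like the mice, this host may make good candidates look poor. Like the hamster cells, it retains native counterparts of what we introduce. Six sound linkers could all appear to be weak acceptors.

K-12 lacks O-antigen because wbbL is disrupted, but the remaining genes can suppress foreign glycosylation even without WaaL. With PglL and O2, removing wbbH through wbbL can lift conversion from about a tenth to about nine tenths. The mechanism is unknown, and some other systems convert well with these genes present.

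Before fixing the replicate number, run one reference design. On an unsaturated blot, divide the glycosylated ladder's signal by that of ladder plus unmodified band. If the fraction is low, delete the block, keeping wecA, and compare both hosts with identical plasmids and induction. Then set replication from the variation between cultures in the host you adopt.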